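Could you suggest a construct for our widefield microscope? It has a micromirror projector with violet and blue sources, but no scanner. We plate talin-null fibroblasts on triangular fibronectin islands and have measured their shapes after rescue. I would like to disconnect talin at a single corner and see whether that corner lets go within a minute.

Coexpress talin-1 split after residue 447 as head–mCherry–AsLOV2 and Zdk2–YPet–rod. This pair bears talin-scale forces for minutes in darkness. Choose AsLOV2 V416L, whose slow rebinding keeps it disconnected between flashes. Project repeated 458 nm pulses onto the corner, starting near 3 mW/cm², and tune their timing on your projector against a light-insensitive control. Watch for inward rod movement at 514 and 561 nm, avoiding 488 nm. Don't rely on tension to pull photocleavable PhoCl or PhoCl2c apart. In talin, they can fail even at roughly 300 times that intensity.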